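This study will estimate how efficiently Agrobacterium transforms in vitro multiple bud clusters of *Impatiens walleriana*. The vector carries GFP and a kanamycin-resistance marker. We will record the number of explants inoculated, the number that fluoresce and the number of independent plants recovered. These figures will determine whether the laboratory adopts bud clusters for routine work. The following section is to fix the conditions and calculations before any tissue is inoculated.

An expression rate from these clusters can be interpreted only alongside the length of co-culture. They show no GFP after one or two days with the bacteria, but roughly 30% express it after six or seven. An estimate made on the customary two- or three-day schedule could therefore lead us to reject a usable explant. All estimates will come from a six-day co-culture.

**Inoculation.** Clusters about 5 mm across will be counted and immersed for 30 minutes in bacteria at an OD600 of 0.5. The medium will be half-strength MS with 30 g/L sucrose and 0.2 mM acetosyringone, at pH 5.4.

**Co-culture.** The suspension will be removed by pipette. Clusters will be placed in agar-free 100 mm dishes on filter paper dampened with 40 µL of inoculation medium, and held at 24°C in darkness for six days. Dishes will be monitored for drying and overgrowth. A transfer on day seven is acceptable because it performs about as well. No longer period is scheduled, as further benefit has not been established.

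**Selection.** Clusters will then pass to shoot induction medium with 250 mg/L carbenicillin and 50 mg/L kanamycin. Fluorescent shoots will be picked out, elongated and rooted under selection.

**Expression rate.** This will be the number of explants expressing GFP divided by the number inoculated. Explants lost to drying or overgrowth will stay in the denominator as failures. The planning expectation is about three in ten.

**Plant yield.** Because fluorescence does not by itself demonstrate integration, we will separately divide the number of independent plants confirmed by Southern blot by the number of explants inoculated. The planning expectation is about one in ten.

**Decision.** Both rates will be reported with the actual co-culture duration. A blank result from any dish transferred after only one or two days will not count against the explant, and that dish will be repeated with the full six days.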